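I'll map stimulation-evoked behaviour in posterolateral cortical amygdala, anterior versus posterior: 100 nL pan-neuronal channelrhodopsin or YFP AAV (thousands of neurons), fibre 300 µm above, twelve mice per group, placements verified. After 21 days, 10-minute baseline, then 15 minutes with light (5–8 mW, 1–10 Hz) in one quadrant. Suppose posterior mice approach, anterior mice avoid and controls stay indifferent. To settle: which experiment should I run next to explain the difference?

Pan-neuronal channelrhodopsin drives neurons under the fibre regardless of type or target, so behaviour reflects each zone's summed output. It recruits more cells than an odour would, but both zones get the same virus volume and light, and excess drive alone would hardly give approach at one site and avoidance at the other. Indifferent YFP mice exclude light itself. The zones therefore probably differ in their cells or connections.

Next, I'll inject an anterograde synaptic tracer into each zone and compare terminal density across targets, including nucleus accumbens and medial amygdala, alongside cell-type markers. Any zone-biased pathways can then be stimulated selectively in the same quadrant assay, to see whether they reproduce approach and avoidance.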